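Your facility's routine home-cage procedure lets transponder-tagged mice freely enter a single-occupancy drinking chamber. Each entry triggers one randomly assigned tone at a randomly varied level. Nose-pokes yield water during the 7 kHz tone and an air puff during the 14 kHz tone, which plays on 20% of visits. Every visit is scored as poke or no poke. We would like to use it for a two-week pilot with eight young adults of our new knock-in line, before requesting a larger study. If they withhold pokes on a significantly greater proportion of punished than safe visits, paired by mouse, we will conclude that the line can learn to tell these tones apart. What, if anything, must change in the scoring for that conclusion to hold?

Your score records whether a mouse pokes at least once during a visit, so the question is whether anything besides the tone could make that less likely on punished visits. The most direct candidate is the air puff, since a mouse could poke, get puffed and stop without ever listening. That would distort poke counts or drinking time, but your scoring still records the visit as a poke. The score is settled before either water or air reveals the outcome.

Thirst, time of day and wariness after a recent puff could all produce visits without pokes. However, the tone is randomly assigned at each entry, so these states cannot systematically favour one tone, and there is no sequence to learn. Single occupancy and transponders tie each response to the animal receiving that trial. The rarity of punished visits does not create a difference either, because you compare proportions within each type, and a mouse that pokes indiscriminately scores the same on both.

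The mice might use loudness, but the random variation in level makes it an unreliable cue, and your claim is only that they tell these two tones apart. They might also hesitate initially at the rarer tone, but that itself requires the tones to be distinguishable, and at one visit in five it will quickly become familiar over two weeks of drinking. You are not claiming normal hearing or a normal learning rate, which would need other evidence.

Conversely, a mouse could distinguish the tones and still poke because it is thirsty or tolerates the puff, and visits made before learning will dilute the difference. These effects could make a null result ambiguous, but they would not produce a false positive. Pairing by mouse also correctly treats the eight animals as the replicates, so numerous visits do not inflate your sample size.

Nothing in the scoring needs to change. Run the pilot as planned, and if the mice withhold significantly more on punished visits, your conclusion is supported.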